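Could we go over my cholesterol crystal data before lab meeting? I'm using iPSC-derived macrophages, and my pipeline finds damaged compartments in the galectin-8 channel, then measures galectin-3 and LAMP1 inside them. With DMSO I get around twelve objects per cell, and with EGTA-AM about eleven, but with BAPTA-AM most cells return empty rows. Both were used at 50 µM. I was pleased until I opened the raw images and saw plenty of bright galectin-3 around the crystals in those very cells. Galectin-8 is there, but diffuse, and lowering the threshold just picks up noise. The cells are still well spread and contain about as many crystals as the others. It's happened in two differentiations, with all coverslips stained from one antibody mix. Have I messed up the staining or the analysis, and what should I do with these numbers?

Your staining is probably fine. Galectin-8 recruitment to damaged phagosomes can depend on fast, local calcium signals, which BAPTA buffers but slower EGTA misses. Galectin-3 recruitment survives chelation, but your pipeline needs galectin-8 to find objects, so it misses those compartments.

- Reanalyse every condition using crystal or LAMP1 masks, measuring each galectin independently against nearby cytosol.
- Compare damage as galectin-3-positive compartments per cell, subtracting each treatment's crystal-free control within each differentiation. Report separately what fraction carry galectin-8.
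- Keep empty rows as zero galectin-8 objects, with intensities missing, and don't interpret them as protection. Damage may even be worse.
- Check single stains and a secondary-only control with crystals to exclude artefactual galectin-3 signal.
- Next, titrate BAPTA-AM from 5 to 50 µM, with LLOMe as a second trigger (it may behave differently) and dextran release to confirm leakage, since galectin-3 can miss small lesions.

At lab meeting, show both channels side by side as a likely recruitment failure. The mechanism is unknown, and unequal loading and off-target effects remain possible. A low-affinity BAPTA analogue would help test calcium dependence with your crystals.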